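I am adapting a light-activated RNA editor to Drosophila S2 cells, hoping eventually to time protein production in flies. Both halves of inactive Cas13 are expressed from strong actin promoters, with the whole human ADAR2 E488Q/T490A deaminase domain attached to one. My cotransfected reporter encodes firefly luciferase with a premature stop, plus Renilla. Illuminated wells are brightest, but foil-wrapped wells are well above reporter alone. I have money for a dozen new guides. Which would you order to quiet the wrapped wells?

Spend that money on deaminase variants first, provided one control plate supports it. An abundant hyperactive ADAR2 domain can edit the stop codon unguided, presumably by recognizing folds in the transcript. Guides usually add only slightly to that background, so twelve new ones could all leak.

Collect firefly/Renilla ratios for five conditions, keeping deaminase expression equal wherever it is present. R contains only reporter, A adds the deaminase half, G also adds guide, D is everything in darkness, and L is everything illuminated.

Calculate (A−R)/(D−R), the approximate share of leak needing no guide. If it is large, test wild-type ADAR2 and E488Q beside your E488Q/T490A, which tends to be brighter in both light and darkness. Keep the variant with the highest L/D and sufficient editing. A weaker promoter is also worth testing.

Order guides to reduce leak only if G−A is substantial, and change the split or dimerizer if D−G is. The evidence for this ranking is narrow, so verify it in S2 cells and again at the expression levels in your flies.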